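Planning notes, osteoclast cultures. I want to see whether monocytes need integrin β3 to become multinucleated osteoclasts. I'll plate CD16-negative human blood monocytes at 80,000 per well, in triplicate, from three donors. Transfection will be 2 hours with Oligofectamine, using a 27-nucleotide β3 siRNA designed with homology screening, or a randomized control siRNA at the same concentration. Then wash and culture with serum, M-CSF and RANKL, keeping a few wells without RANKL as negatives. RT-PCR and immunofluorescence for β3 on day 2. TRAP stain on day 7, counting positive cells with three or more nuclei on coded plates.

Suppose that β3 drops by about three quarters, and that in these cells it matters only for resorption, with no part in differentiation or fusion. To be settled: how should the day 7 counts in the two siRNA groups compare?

Let's line up the two groups. They share donors, cell number, Oligofectamine, RNA concentration, washing and cytokines, so the general burden of transfection should cancel. What differs is β3 and the RNA sequence itself.

Sequence effects needn't cancel. Our β3 siRNA could repress other transcripts through short seed matches that homology screening misses. Monocytes also sense RNA in a partly sequence-dependent way, and the resulting interferon can inhibit osteoclast formation. To change our prediction, though, this particular duplex would have to hit a limiting differentiation gene hard, or provoke substantially more interferon than a control delivered identically. Either is possible, but nothing here points to it, and a screened sequence with a brief exposure and a matched control makes a large imbalance the less likely outcome. If counts did fall, we would want a second, independent siRNA before crediting β3.

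We might also wonder whether losing an integrin makes cells detach, so that we count fewer even though just as many formed. That would require β3 to carry much of the attachment. Monocytes hold on to serum-coated plastic through several other integrins, including β2 and αvβ5, and we still have a quarter of the β3, which may recover as the knockdown fades. Cells might spread somewhat less, but we score nuclei and TRAP, so that should matter little.

Our endpoint therefore reads differentiation and fusion, and we have supposed that β3 has no part in either. We should expect about the same day 7 counts in the β3 and control siRNA groups within each donor, despite the clear knockdown on day 2, with few or no osteoclasts in wells lacking RANKL. Any functional defect would need a resorption assay on bone or dentine, with knockdown confirmed at that stage.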